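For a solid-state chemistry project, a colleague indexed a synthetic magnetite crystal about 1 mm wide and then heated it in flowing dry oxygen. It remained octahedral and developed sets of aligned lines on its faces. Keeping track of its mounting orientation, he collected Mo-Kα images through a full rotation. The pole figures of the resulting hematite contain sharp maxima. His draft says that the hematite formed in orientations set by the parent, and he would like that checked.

A pole figure pools the orientations of all the crystallites of one phase that contribute to the measured signal. Sharp maxima therefore show that much of the sampled hematite shares a few orientations.

Such pooling can conceal inheritance when different regions react by different routes. Millimetre-sized gypsum is an example, because water trapped during heating apparently recrystallizes the interior at random and swamps the aligned surface. That material needs grinding to micrometre size before heating, followed by quick electron diffraction.

Here, magnetite reacted with dry oxygen. Neither contains water, and the reaction produces none, so there is no reason to repeat the work on powder.

He should complete the usual comparison. After correcting for background and absorption, he can plot the parent's directions on the hematite pole figures and check whether the basal poles coincide with the magnetite 〈111〉 directions. He should allow for several symmetry-related variants and use reflections that do not overlap those of residual magnetite. If the directions match, his conclusion stands for the volume sampled.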